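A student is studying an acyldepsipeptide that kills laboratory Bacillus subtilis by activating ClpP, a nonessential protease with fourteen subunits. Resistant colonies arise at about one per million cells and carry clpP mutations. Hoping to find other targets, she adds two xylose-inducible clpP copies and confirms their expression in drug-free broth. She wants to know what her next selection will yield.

**Will the frequency fall to 10⁻¹⁸?**

It may not fall at all. An ordinary missense mutation that spoils assembly can trap normal subunits in inactive complexes, so one mutated copy can suffice. She should assume 10⁻⁶ until a pilot shows otherwise.

**Which measurement is missing?**

She needs ClpP levels during drug exposure, in both strains, with and without xylose. The drug-induced native gene can swamp both additions.

**What would two resistance levels suggest?**

High resistance suggests a mutation in the most expressed copy, and modest resistance suggests a weaker copy. She should sequence each separately.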